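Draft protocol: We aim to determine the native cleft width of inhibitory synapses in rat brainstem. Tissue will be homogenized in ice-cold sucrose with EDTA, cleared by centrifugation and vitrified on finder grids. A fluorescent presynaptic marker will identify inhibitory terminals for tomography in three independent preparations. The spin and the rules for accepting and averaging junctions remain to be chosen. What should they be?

Comments: This plan relies on a contact keeping its dimensions while the cells on either side are sheared away. Enough connections may persist to prevent separation without preserving the original distance, so a recognizable contact can still mislead.

Here the vulnerable part is the postsynaptic membrane. At excitatory hippocampal terminals, an open remnant can lie about 40 nm away, versus 31 nm in intact synapses, despite a preserved density. Sealed compartments remain near 32 nm. That evidence is narrow, its mechanism is untested, and it doesn't cover inhibitory synapses. Still, a similar 30% excess would be published as brainstem anatomy unless you build in a control.

1. Spin at 800 g for 10 minutes and keep the supernatant, which should contain both forms.
2. Before measuring, trace each postsynaptic membrane through the tomogram and record it as sealed, open or uncertain, regardless of its density.
3. Average each class separately, and see whether any open-minus-sealed difference recurs in all three preparations.
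4. Compare the sealed class with intact inhibitory synapses, using identical landmarks, and call its width native only if they agree.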